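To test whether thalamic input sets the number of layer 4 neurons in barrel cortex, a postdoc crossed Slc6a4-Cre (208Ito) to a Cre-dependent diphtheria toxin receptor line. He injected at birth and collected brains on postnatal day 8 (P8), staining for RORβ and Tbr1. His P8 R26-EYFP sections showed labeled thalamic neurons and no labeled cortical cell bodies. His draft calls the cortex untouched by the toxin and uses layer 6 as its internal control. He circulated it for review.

The P8 sections cannot show that cortex was spared. This driver weakly labels layer 6 at birth, and the signal disappears within a week for unknown reasons, although recombination is permanent. Little receptor is needed for killing, so expect a birth dose to remove about half of the Tbr1-positive layer 6 neurons. His internal control is probably part of the lesion. Of the following revisions, the first matters most.

First, he should map the reporter at birth in cortex, thalamus and brainstem. Every labeled population is a possible direct target, including faint layer 6 cells and the raphe.

Second, he should stain for dying cells and microglial accumulation daily through P8. Deep-layer death can be modest for four days, peak around P5 to P6, and be near baseline by P7. An early check plus his endpoint could miss it entirely.

Third, he should count every layer in strips of fixed width and report 100 × ablated count / control count, using Cre-negative littermates that also received toxin. Layers 2/3 and 5, unlabeled at birth, are the appropriate specificity controls. He should measure the thalamic nuclei too, since the ventrobasal nucleus can shrink greatly while the more weakly labeled dorsal lateral geniculate changes little.

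Fourth, he should make the thalamic lesion without the driver, by electroporating the receptor into thalamus at embryonic day 11.5 and giving toxin at birth.

Fifth, he should electroporate cortex at the same age and dose likewise to deplete layer 6 alone. He can assign a layer 4 deficit to the thalamus if the thalamic lesion reproduces it and the cortical one does not.

The expected size and timing rest on small groups and noisy death counts, so his own series should confirm them. Direct killing is the likeliest cause of layer 6 loss, but lost thalamic connections may also contribute.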